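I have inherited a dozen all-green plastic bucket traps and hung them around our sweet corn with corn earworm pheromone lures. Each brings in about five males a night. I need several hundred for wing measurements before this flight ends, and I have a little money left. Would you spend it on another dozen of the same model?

I would buy the version with a green lid, yellow funnel and white bucket. Males apparently home in on brightness contrast as well as odor, and solid green blends into the crop at night. The brighter model could double your catch per trap or better, though the evidence is limited and gains vary.

Start with four, each paired with a green trap and baited identically. Keep leaves from hiding them and switch positions daily. Compare counts and each trap's fraction of its pair's nightly catch, then buy more if the advantage holds.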